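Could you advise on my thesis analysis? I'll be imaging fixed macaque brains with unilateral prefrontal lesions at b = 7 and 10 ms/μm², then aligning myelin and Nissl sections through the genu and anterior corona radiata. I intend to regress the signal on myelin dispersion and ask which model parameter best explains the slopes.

Each voxel's signal reflects several features that change together, so your slopes would blend their effects. They will point confidently to extra-axonal signal supplanting intra-axonal signal. That differs from dispersion chiefly by a small spherical mean shift, perhaps borrowed from myelin density or Nissl dispersion.

Instead, regress each shell's spherical mean and anisotropy on both stains' density and dispersion simultaneously. The myelin dispersion slopes then identify fibre dispersion. Overlay them on the winning prediction, since high probability doesn't guarantee a good fit, and claim the parameter only if they match.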